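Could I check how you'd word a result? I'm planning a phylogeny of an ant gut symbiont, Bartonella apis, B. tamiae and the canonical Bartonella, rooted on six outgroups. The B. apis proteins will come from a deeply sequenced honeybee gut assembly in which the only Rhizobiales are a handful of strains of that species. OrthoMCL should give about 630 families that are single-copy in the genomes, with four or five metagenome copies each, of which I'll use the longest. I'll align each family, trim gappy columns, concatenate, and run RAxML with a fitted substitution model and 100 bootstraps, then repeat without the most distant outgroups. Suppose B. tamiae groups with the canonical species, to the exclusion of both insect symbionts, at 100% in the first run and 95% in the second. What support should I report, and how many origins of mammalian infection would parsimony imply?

Picking the longest copy will make your B. apis sequence a mosaic of strains, which would matter if those strains belonged in different parts of the tree. But four or five copies per family is just what a handful of strains should give, and there are no other Rhizobiales to supply competing sequences. As a rough estimate, conspecific strains differ at a few percent of amino acids at most, against 15–30% between these lineages. Swapping copies should therefore alter the B. apis tip length and leave the deeper branching alone.

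Distant outgroups could also distort the root by attracting long branches. With roughly 200,000 columns, bootstrap values saturate easily, so the rerun is informative. The same grouping at 95% gives little reason to think those outgroups created it.

I would report both values: "B. tamiae grouped with the canonical Bartonella to the exclusion of both insect symbionts, with 100% bootstrap support, or 95% after removal of the most distant outgroups." Taking the ancestor as not infecting mammals, parsimony implies one origin within this group, on the branch leading to B. tamiae and the canonical species. Any mammalian pathogen among your outgroups, such as Brucella, would represent a separate origin.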